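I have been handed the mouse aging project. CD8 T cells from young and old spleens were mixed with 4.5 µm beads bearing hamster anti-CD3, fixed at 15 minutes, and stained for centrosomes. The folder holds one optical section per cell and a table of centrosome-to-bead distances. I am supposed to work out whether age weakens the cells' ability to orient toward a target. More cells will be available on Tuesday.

First I need to know which side of the membrane these beads are on. Jurkat cells can engulf anti-CD3 beads efficiently, and primary human T cells can take them up too. I don't know how often these mouse cells do it. An internal bead could lie beside the centrosome without a surface synapse, so an age difference in uptake could pass for a difference in orientation. Single sections cannot settle that.

On Tuesday I'll fix fresh conjugates and add fluorescent anti-hamster IgG before permeabilizing. Enclosed beads will stay unlabeled, and phalloidin z-stacks will reveal deep wrapping. I'll report the engulfed or deeply wrapped fraction for each age.

If uptake is rare, I'll score only confirmed external beads. A cutoff of under 4 µm from the bead's center is my starting point, though it needs checking in these small cells. If uptake is common, the leftover cells may be unrepresentative, so I'll switch to stimulatory glass and score centrosomes that are centered and at the surface. Meanwhile, I'll label the table as proximity, with engulfment noted as a possible explanation.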